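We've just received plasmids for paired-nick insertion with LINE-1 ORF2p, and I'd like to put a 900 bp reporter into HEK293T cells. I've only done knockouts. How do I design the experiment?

Start with a promoter-driven reporter at a validated site such as AAVS1, ideally using the depositor's guides as a positive control. The nicks expose DNA ends that anneal to your template RNA and prime copying by ORF2p, so guides and template must be designed together.

Check which nickase you have, since H840A and D10A cut opposite strands, and whether ORF2p is endonuclease-dead, which reduces random insertion. Choose two efficient guides on opposite strands, copying the source protocol's orientation and spacing. Flank the reporter with primer-binding sequences matching the nicked ends, starting around 30 bases. The short ones used in prime editing seem to let ORF2p start on the RNA's poly(A) tail instead, adding unwanted bases, while 50 bases can reduce efficiency. Simulate the finished allele before ordering, as orientation is easy to get wrong and the sequence between nicks is replaced. Avoid polyadenylation signals in the template's transcribed direction.

Try two or three guide pairs in 24-well plates, with 500 ng total DNA per well at about 70% confluence. Include no-guide and no-nickase controls, plus reverse-transcriptase-dead ORF2p if available. Plasmids can glow without insertion, so use mRNA delivery if that background is troublesome.

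Measure fluorescence by flow at days three and ten to fourteen, expecting a few percent at best initially. Confirm both junctions in the pool by PCR and sequencing. The one from the template's 3′ end tends to have more errors, even in fluorescent cells, so choose guides on accuracy as well as insertion rate. Then sort single cells and verify full-length inserts. If you just need the line, Cas9 with a homology donor is a dependable fallback.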